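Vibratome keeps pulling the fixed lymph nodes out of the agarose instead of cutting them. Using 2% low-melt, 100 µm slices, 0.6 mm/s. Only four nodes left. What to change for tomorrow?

Go up to 4% low-melt agarose and slow the advance to about 0.1 to 0.2 mm/s. Most likely the 2% gel is too soft to hold the tough capsule, so the blade pushes the node out.

The other common cause is fat or liquid around the node. Trim off all the fat under a dissecting scope without tearing the capsule, and blot the surface well. Swirl the node in agarose at 37 to 40°C for a few minutes, then embed it and let it set fully on ice. Glue down a short, broad block with 2 to 3 mm of agarose around the tissue.

Use a new blade, ice-cold PBS and an amplitude of around 1 to 1.5 mm. Start at 150 to 200 µm if your imaging allows, since thicker slices hold together better.

Try this on one node first, ideally one that has already popped out, as these can be re-embedded. If it leaves a clean socket, improve the trimming and blotting. If it squashes or drags, slow down further and change the blade. Intact slices that merely lose their agarose rim are fine to stain free-floating.

If that trial still fails, sink the remaining nodes in 30% sucrose overnight, freeze in OCT and cut at 20 to 50 µm on a cryostat.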